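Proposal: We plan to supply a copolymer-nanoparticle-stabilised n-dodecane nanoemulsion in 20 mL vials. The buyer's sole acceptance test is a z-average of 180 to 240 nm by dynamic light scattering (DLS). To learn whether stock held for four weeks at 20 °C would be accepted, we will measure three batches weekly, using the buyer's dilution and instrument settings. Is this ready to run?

Review: Following a mixed population by a single average gave me pause, because a distribution can change shape while that figure stays put. In emulsions like yours, a nearly level z-average can accompany weeks of growth and broadening, and nobody has established why.

That becomes an error when the reading is used to infer that the droplets have not coarsened. Your question requires no such inference. Acceptance depends on the z-average itself, and you will measure it just as the buyer does. The droplets may well ripen, but a batch reading 210 nm passes whether they have or not, and a fuller size analysis could not alter that answer.

Run the study as written. Compare each batch's four-week z-average with the limits, allowing for repeatability, and report whether it meets the specification.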